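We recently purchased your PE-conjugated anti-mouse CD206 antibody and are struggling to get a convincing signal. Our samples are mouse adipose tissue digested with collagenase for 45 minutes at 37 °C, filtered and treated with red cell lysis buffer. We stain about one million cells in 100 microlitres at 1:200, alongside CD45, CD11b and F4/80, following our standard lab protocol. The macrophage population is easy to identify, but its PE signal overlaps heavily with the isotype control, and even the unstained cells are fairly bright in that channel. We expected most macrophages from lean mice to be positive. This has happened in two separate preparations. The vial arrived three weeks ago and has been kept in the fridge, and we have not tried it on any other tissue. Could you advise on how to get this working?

The likeliest problem is that surface CD206 staining is too weak to clear the high autofluorescence of adipose macrophages. Much of this receptor is intracellular, so if your protocol is surface-only, we would first add permeabilisation. You are right to expect most macrophages from lean fat to be positive.

For your next preparation, we suggest the following:

1. Apply a fixable viability dye, then block with anti-CD16/32 for 10 minutes on ice to reduce nonspecific signal.
2. Stain CD45, CD11b and F4/80 as usual. Add Siglec-F if possible, because eosinophils are plentiful in lean fat and can contaminate the macrophage gate.
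3. Fix in 2 to 4% formaldehyde for 15 to 20 minutes, then wash twice in saponin-based permeabilisation buffer.
4. Stain CD206 in that buffer for 30 to 45 minutes, trying 1:50, 1:100, 1:200 and 1:400. Wash twice in the same buffer before returning to staining buffer.
5. Gate against an identically fixed control lacking only CD206, and match any isotype by concentration. Plotting PE against an empty neighbouring channel helps, as autofluorescence lies on a diagonal and true staining moves off it.

To identify the cause in one run, compare surface and intracellular staining on both adipose cells and a positive control, ideally IL-4-treated bone marrow-derived macrophages. Put some control cells through your digestion too. If that lowers their signal, proteases are damaging the epitope, so shorten digestion to 20 to 30 minutes or use a purer collagenase.

If the control stains well but adipose background still obscures the signal, switch to an APC or Alexa Fluor 647 conjugate, since autofluorescence is much lower in the far red.

Your storage sounds fine, provided the vial has not frozen. Should the permeabilised positive control also fail, please send us the lot number and plots so we can look into a replacement.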